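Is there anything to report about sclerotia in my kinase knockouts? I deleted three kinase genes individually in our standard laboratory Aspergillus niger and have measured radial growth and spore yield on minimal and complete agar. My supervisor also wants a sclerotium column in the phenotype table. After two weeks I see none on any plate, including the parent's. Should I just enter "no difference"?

Leave that column open, because a parent that makes no sclerotia cannot reveal a loss. The trait can be scored, but it needs its own plates.

Make malt extract agar containing 1% (v/v) Triton X-100, which is 10 mL per litre. This detergent can bring out abundant sclerotia in the laboratory strain. Changing the base is essential, since induction fails on minimal and complete media.

Spread about 25–100 conidia per 9 cm plate, favouring the low end, and incubate at 30°C with consistent lighting. Pour matching detergent-free plates to catch any knockout that forms sclerotia unprompted. On day 6, inspect colony margins under a stereomicroscope and divide the sclerotia on well-separated colonies by the number of those colonies. Recheck on day 14 for delay.

Do about three independent runs, each with the parent on the same batch. Published support is qualitative, so let your parent set the expected count. Trust a zero only if the parent responded and the knockout grew adequately on detergent. Head the column "Triton-induced sclerotia per colony".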